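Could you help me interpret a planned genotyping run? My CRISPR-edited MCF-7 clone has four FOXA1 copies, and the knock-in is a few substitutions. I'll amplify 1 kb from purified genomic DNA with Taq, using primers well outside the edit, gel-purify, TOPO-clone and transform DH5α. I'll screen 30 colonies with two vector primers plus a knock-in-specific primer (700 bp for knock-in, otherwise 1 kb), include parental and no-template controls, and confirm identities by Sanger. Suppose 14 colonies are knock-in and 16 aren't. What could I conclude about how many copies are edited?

With four copies, one, two or three edited alleles would give you on average 7.5, 15 or 22.5 knock-in colonies out of 30. The chance of getting exactly 14 is about 0.5%, 14% and 0.06%, respectively. Two copies therefore explain your count about 25 times better than one and over 200 times better than three, so 30 colonies are enough for a useful distinction.

Could amplification or cloning distort the ratio? To make one edited copy look like two, the knock-in would need roughly a threefold advantage. Your alleles have the same primer sites, the same length and almost the same sequence, so a bias that large is unlikely.

A subtler possibility is that knock-in and unedited strands anneal to each other late in PCR. If these heteroduplexes escaped repair, they would give mixed colonies that score positive with your specific primer. Turning a true 25% into about 44% would take nearly complete strand reshuffling and almost no repair. DH5α has working mismatch repair, and in that extreme case most positive colonies would give double peaks at the edited bases. Clean Sanger traces would dispose of it.

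You also count only alleles that amplify. A large deletion removing a primer site would hide a copy, and one edited copy among three remaining could give 14 colonies by chance. Nothing here points to that, although a copy-number assay within the amplicon would check it if the exact genotype is critical.

You could reasonably conclude that the clone most likely carries the knock-in on two of its four FOXA1 copies. Use the sequences from the 16 other colonies to establish whether the remaining copies are wild type or carry indels, since the 1 kb band alone won't distinguish them.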